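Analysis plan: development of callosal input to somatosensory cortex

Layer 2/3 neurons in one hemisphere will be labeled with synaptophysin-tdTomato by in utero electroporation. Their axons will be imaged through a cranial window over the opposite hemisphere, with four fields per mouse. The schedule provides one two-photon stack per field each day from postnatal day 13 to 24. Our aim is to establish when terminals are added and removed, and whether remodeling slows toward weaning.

The label marks presynaptic puncta at ages when they move, split and merge within minutes, yet the stacks are a day apart. Matching would score each relocation as an elimination plus a formation. Because travel declines with age, this could create the very slowdown we are testing for. A size filter would retain large mobile puncta, and a wider search radius would capture neighbors. We will therefore use daily stacks for net density and add movies for tracking.

For density, we will relocate each volume by its blood vessel shadows and count puncta in 3D with fixed settings, starting with apparent diameters of 0.5–5 µm. Sessions with encroaching bone or shifted mean punctum intensity will be excluded, since detectability affects counts. We will calculate D = count/volume and percentage change as 100 × (D₂ − D₁)/D₁, using three-day bins if needed. Fields will be plotted individually before pooling, and models will nest fields within mice. Constant density will be reported as no net change, which is compatible with balanced replacement.

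For dynamics, we will acquire stacks every 30 seconds for 20 minutes at each age and track puncta in 3D. Steps above 0.1 µm/s will count as movement, provided this exceeds stationary jitter. The fraction moving within five minutes will be reported separately for small and large puncta, with the boundary set by a Gaussian mixture fitted to diameters. For moving puncta, we will report speed, path length divided by movie duration, and net displacement divided by movie duration. Splitting and merging will each be expressed as 100 × events/(puncta × minutes).

The supporting evidence is sparse, and the size of the matching error is unknown, so we will compare our observed displacements with plausible matching radii. Lacking a postsynaptic label, we will not assume that moving puncta are synapses.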